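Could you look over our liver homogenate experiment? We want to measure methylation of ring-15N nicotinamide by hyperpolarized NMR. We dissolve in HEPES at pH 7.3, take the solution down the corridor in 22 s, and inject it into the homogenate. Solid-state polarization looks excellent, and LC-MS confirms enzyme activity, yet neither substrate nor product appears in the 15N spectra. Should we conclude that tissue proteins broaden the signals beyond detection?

Blaming the proteins would assign to the tissue a loss that probably happened in the corridor. At neutral pH and low field, this nitrogen's T1 is just a few seconds.

First, leave out the homogenate and change your solvent to normal water with Tris (40 mM), EDTA (0.2 g/L) and NaOH (around 0.15 M), at pH 13. Add no base to the concentrate, as it causes hydrolysis. The collected liquid should read pH 12–13. Go that high even though the pKa is 3.35, because lifetime goes on improving across the alkaline range.

Don't buy a transfer magnet or protective additives. Skip D2O too, since it fails at neutrality and tends to lower lifetime and polarization in alkali.

Next, run this beside your HEPES condition and look for a line near 300 ppm. The supporting evidence is thin and varies between groups, so this check matters.

Finally, neutralize with a pretitrated dose of acid at the magnet, mix rapidly and completely, and inject immediately. Expect a substantial loss there, and confirm that substrate is still visible before interpreting any missing product.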